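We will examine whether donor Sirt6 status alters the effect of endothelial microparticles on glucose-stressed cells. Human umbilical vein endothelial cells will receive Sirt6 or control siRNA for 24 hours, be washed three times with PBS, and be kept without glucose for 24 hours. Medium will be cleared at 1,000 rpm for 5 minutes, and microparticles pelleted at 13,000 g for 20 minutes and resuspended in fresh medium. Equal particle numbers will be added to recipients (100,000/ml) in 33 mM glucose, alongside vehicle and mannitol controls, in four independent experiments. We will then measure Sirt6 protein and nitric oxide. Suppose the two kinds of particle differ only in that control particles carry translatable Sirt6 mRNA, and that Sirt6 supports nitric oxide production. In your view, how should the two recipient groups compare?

The microparticle pellet is resuspended without a wash, so a little donor medium will accompany it. Glucose-starved cells can leak protein, and control donors contain more Sirt6 than silenced donors. Could free Sirt6 protein therefore produce a difference that is credited to mRNA?

For that to happen, a meaningful amount would have to reach the preparation, enter recipients and arrive intact in their nuclei. Sirt6 is roughly 40 kDa, and a soluble protein of that size will not sediment at 13,000 g in 20 minutes. Nearly all of it will be discarded with the supernatant. The trace left around the pellet will be diluted in fresh medium and has no efficient route across recipient membranes. Sirt6 bound within particles or debris could sediment, but a difference in that cargo is excluded by your supposition that the preparations differ only in mRNA. Free protein is therefore not a credible explanation here.

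Recipients of control particles should have more Sirt6 protein and produce more nitric oxide than recipients of particles from Sirt6-silenced donors. Once delivered to the cytoplasm, each transcript can be translated repeatedly, adding to the recipients' own Sirt6 and helping to offset the loss of nitric oxide expected in 33 mM glucose. The size of the difference will depend on how much mRNA is delivered, so full restoration should not be assumed.

Particles from silenced donors will lack this benefit, although they need not match vehicle exactly, since their other cargo may have effects. Those effects are shared by both groups at equal particle numbers, and mannitol accounts for the osmotic contribution of high glucose. Under your assumptions, higher Sirt6 and nitric oxide with control particles would reflect the transferred Sirt6 mRNA.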